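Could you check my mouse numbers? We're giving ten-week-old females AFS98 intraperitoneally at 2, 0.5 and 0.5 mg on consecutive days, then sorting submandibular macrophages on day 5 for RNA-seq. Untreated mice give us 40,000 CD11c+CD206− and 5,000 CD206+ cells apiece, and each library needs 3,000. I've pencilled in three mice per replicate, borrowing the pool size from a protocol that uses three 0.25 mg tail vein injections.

Your course totals 3 mg intraperitoneally, but your pool size comes from 0.75 mg intravenously. Expect CD11c+ cells to drop steeply with either. CD206+ cells also need CSF1R to develop, yet they can largely persist on the intravenous schedule and fall markedly on yours. Labs with these differing outcomes also differ in sex, timing and gating, so we cannot say that dose or route is responsible.

For now, assume you keep 5% of each subset, which leaves 2,000 CD11c+ and 250 CD206+ cells per mouse. With a safety factor of 1.5, you need 4,500 of each. Dividing and rounding up gives three and eighteen mice, so budget for eighteen per replicate.

Next, run a few females on your schedule alongside isotype controls. Divide treated by control counts per gland for each subset, and redo the calculation with those fractions. If CD206+ retention were 0.7, two mice would cover that subset and the CD11c+ cells would set the pool at three. Check F4/80 and CD163 in sections too, since digestion may leave CD206+ cells behind.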